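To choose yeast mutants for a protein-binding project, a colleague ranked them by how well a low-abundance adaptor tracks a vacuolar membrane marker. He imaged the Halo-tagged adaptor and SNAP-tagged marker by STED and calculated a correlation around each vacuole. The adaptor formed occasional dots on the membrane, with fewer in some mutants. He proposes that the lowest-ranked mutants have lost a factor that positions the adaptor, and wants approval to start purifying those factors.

This ranking could send him after factors that only affect how much adaptor a cell contains. With so few labelled molecules per STED spot, the profiles largely record chance detection. Observed r ≈ true r × √(q1 × q2), with each q being the real fraction of a channel's variance. Less adaptor can therefore lower r without any change in positioning.

He should remeasure before purifying anything. The vacuolar marker should get Halo, which usually labels more densely than SNAP, and be imaged by STED with silicon rhodamine. The adaptor should become a GFP fusion, recorded confocally beforehand, with registration checked. Because GFP's advantage rests on observed signal quality, he should pilot the dimmest mutant first.

He can then trace size-matched vacuoles in STED, calculate Pearson's r along each contour, and compare it with circularly shifted profiles. Plotting r against adaptor intensity will show which mutants differ at comparable brightness, and those deserve follow-up. Mutants that remain very dim are unresolved. The new ranking will describe co-distribution at roughly 250 nm, so binding still needs its own test.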